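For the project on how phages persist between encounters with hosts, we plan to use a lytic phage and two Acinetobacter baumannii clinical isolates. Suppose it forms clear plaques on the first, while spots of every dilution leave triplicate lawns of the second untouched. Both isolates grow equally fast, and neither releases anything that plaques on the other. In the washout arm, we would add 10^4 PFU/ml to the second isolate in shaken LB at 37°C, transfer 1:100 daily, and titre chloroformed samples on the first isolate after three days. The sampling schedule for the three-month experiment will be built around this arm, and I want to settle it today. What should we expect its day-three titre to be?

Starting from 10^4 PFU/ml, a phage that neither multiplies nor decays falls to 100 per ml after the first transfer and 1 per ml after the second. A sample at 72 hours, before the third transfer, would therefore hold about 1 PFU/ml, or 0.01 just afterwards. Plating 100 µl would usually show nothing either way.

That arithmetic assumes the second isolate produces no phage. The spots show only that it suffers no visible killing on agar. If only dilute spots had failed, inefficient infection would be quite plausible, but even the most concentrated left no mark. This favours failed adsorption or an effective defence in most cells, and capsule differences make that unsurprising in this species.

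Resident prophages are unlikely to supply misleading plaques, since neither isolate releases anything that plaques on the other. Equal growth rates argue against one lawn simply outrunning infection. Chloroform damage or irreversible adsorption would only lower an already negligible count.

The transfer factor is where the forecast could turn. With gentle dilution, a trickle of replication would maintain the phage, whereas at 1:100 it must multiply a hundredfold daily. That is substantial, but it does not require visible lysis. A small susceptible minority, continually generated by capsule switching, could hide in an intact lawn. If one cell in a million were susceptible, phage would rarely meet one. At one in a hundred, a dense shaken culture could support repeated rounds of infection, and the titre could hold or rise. Would any observation so far look different if that minority existed, or if the cells became susceptible only in liquid? The lawns would still be intact, the growth rates equal and the supernatants free of plaques. None of these measures phage production in the conditions this arm will use.

Reasoning takes me as far as that gap, without giving the odds. What has been found experimentally in this species is that a sizeable minority of pairs that look negative on agar do replicate in broth. That knowledge covers few phages, and capsule switching remains only a candidate explanation, but the outcome is too common to plan as though it were a rare accident.

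My answer is that the day-three titre cannot yet be forecast: it may be undetectable, or it may exceed the starting dose. I would set up triplicate passages today at 10^4 PFU/ml, with a cell-free tube transferred alongside, and titre each day's chloroformed samples on the first isolate. I would settle the schedule only after the third day, keeping the second isolate as a non-host if the phage disappears as dilution predicts and replacing it if the phage persists. I am confident that this short delay is justified for a three-month experiment.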